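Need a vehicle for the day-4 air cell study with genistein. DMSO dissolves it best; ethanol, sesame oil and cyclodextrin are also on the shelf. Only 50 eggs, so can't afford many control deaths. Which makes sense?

I'd use DMSO, kept to about 5 µl per egg. Genistein dissolves readily at 20 mg/ml, which delivers 100 µg in that volume. Make lower doses in DMSO too, because saline will precipitate it, and give every egg the same volume with a 10 µl glass syringe.

Candle first and dose only live embryos. Seal each egg and lay it on its side before starting the next, then incubate horizontally with normal turning. Even a few minutes upright may cost embryos, probably because DMSO pools just above them.

I'd rank the alternatives as follows.

1. Cyclodextrin is the best fallback, provided yours is the hydroxypropyl-beta form. Try 10 to 20% in saline at 50 µl per egg, stirred overnight with the genistein and sterile filtered. It suits lower doses, but check the dissolved concentration, as filtering removes any undissolved compound.
2. Sesame oil, at about 20 µl, is worth considering only if you need a high dose and can accept a suspension with uncertain uptake.
3. Ethanol comes last because it dissolves much less genistein and is itself a developmental toxicant.

If timing allows, set six eggs a few days early and give them DMSO alone. Two or more deaths within 48 hours, despite laying them down promptly, would send me to cyclodextrin. The remaining 44 should yield about 39 live embryos, enough for a vehicle group and two doses of 13 each.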